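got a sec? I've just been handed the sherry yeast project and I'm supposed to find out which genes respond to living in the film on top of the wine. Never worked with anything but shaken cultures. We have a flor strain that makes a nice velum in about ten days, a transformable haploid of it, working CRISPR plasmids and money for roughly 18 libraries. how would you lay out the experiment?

I'd use the original flor strain for six conditions in triplicate: submerged cells before the film appears, early film, mature film, submerged cells at both film stages, and a shaken culture. Film versus submerged is your main comparison, and the shaken sample helps separate oxygen effects.

Use one batch of filtered wine at about 15% ethanol and 20°C, with separate, loosely covered, undisturbed vessels for each harvest. Lift the film with sterile mesh and freeze it immediately.

Pilot the timing and RNA extraction first, because submerged cells may be scarce or mixed with fallen film. Save CRISPR for testing hits, after checking that the haploid forms a velum, with flo11Δ as your filmless control.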